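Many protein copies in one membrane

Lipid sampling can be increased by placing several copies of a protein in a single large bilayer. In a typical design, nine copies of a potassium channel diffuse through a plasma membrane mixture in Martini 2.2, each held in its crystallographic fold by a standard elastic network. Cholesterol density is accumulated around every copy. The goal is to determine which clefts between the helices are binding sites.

The usual first move is to average the nine maps and take their agreement as proof of accuracy. Agreement, however, measures only precision. Every copy has the same topology, whose network links backbone beads and leaves side chains able to turn. If the model favours swinging a buried aromatic into the bilayer, all nine may display the same misshapen cleft on a well-preserved backbone.

The clefts must therefore be validated before averaging. Catalogue the bulky residues in and near each one, including clefts occupied in homologous structures. In a bead representation of the crystal structure, measure the distance x from the end of each side chain to a core backbone bead. Monitor x in every subunit during a pilot of a few microseconds, and mark residues that move outward and stay there.

Next, establish whether the movement is spurious. Consistently inward packing in experimental structures and atomistic trajectories is good grounds for intervention, whereas a homology model alone is weaker support. Stable residues and those that also move atomistically need no correction.

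Hold each spuriously flipping residue with V = ½k(x − x₀)², taking x₀ from the reference. An internal distance is important, since fixing absolute positions would stop the channels diffusing. Start from k ≈ RT/σ², where σ is the atomistic standard deviation. At 310 K, σ = 0.04 nm gives about 1600 kJ/mol/nm². Calibrate by orientation alone. Reset all copies to the correct conformation, treat them identically, and keep the term for equilibration and the entire production run.

Afterwards, check x again, present occupancies with and without the term, and confirm that remote clefts are scarcely affected. For trajectories already collected, compare native and flipped frames, and rerun if an artificial flip matters or native frames are too rare to tell.

How often channels suffer this problem is unknown, as the evidence comes from a single position in one transporter family. The pilot decides whether any restraint is needed.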